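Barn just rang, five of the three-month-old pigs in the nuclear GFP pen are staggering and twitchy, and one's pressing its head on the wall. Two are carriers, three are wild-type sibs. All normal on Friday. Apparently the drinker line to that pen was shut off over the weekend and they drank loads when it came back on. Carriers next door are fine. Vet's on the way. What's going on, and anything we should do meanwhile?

This is almost certainly salt poisoning from water deprivation. Sodium rose while they were dry, and the sudden drink pulled water into the brain. With wild types affected and carriers next door healthy, the transgene isn't the cause. Ring the barn now and have them stop free access to water in that pen, because more rapid drinking can worsen the swelling.

1. Phone the vet with this history so they can bring seizure medication and perhaps mannitol or hypertonic saline, and agree a watering plan.
2. Give small, measured drinks to every pig in the pen that is alert and can swallow. A usual guide is 0.5% of body weight hourly, or about 200 ml for a 40 kg pig, offered separately so none hogs it. The vet will work back to free access, usually over two to three days.
3. Don't drench them or give electrolytes or injected fluids yourselves, and remove feed until the vet has seen them.
4. Keep the pen dim, quiet, comfortably cool and deeply bedded, since stimulation can trigger fits. Use boards to separate affected pigs gently, as they may be blind.
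5. If one fits, clear the space, keep hands away from its mouth and time it. Call the vet straight back, stressing any fit nearing five minutes, repeated fits or a pig you can't rouse.
6. Watch the penmates, which may still develop signs, and check the other drinkers. Note when the water went off and on, take short videos and save a feed sample.

The vet may check serum sodium, though it can be normal after drinking. Fever would raise the possibility of streptococcal meningitis, and puffy eyelids oedema disease. Mild cases can recover, but pigs that are down or fitting repeatedly often need euthanasia. Submit any that die for brain histology, following your transgenic carcass rules.

Once they're settled, report it to your animal welfare body and add a drinker flow test to daily checks, weekends included.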